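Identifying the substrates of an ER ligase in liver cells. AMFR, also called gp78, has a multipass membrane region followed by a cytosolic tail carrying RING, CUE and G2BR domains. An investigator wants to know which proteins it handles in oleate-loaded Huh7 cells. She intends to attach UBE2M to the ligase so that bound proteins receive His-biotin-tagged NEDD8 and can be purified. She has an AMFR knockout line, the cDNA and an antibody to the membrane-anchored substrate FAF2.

Labeling reports productive NEDD8 transfer, which neither expression nor native architecture guarantees. AMFR lacking only its RING seems the most faithful fusion partner, yet it can be expressed and give almost no labeling. The ubiquitin-binding CUE domain, alone or with the E2-binding G2BR, can label FAF2 without any membrane region. Better access to substrates or the E1 may explain this, but the cause is unproven. The construct must therefore be chosen by activity.

1. Build three RING-free UBE2M fusions in parallel: CUE alone, CUE through G2BR, and the full RING deletion. If only one is affordable, make CUE through G2BR.
2. Express each with tagged NEDD8 in the knockout line, using unfused AMFR as the baseline.
3. Blot for the fusion and for total NEDD8 conjugates, then test FAF2 modification. Advance only constructs that pass both activity tests. This decision matters most, because purification cannot recover a label that was never transferred.
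4. Screen two active fusions if possible, using nickel purification, streptavidin purification and mass spectrometry in that order. Boundaries can change the number of hits severalfold, and more hits need not mean better specificity.
5. Include unfused UBE2M and a binding-defective fragment, since CUE may capture proteins ubiquitinated by other ligases. Look for expected partners such as FAF2 and BAG6.
6. Validate candidates with intact AMFR through endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering AMFR.

This ranking of designs has only qualitative support from one ligase and one benchmark substrate, so confirm it in the cells at hand. The effects of length and anchoring have not been separated, and the false-positive rate is unknown. A protein missing from the list may still be a substrate, particularly if it is recognized within the bilayer.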